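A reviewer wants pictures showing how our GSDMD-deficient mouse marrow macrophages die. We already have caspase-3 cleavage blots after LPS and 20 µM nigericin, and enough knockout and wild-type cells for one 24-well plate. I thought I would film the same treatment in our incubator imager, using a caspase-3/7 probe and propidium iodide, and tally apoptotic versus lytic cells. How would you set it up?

Change the imaging trigger to 5 mM ATP. Nigericin can make your knockouts swell and resemble necrotic cells despite ongoing apoptotic signaling, likely through osmotic effects. Other groups' observations vary, so keep some nigericin wells as a check.

Next, film from baseline, every few minutes, for over two hours. Pyroptotic cells also turn the probe on, so record when it appears relative to propidium entry. Call apoptosis when cells shrink and fragment and the probe leads by clearly more than in wild-type cells. Call primary lysis when they swell and both signals arrive together.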